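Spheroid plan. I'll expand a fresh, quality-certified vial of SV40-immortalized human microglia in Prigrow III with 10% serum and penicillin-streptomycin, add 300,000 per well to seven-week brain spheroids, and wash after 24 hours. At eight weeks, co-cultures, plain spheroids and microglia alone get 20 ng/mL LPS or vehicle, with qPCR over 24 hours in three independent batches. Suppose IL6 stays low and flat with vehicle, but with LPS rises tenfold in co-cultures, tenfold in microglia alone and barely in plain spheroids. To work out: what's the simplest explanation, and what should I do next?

If this experiment misled despite clean controls, one candidate would be something introduced with the microglia. Mycoplasma resists penicillin, stimulates innate receptors and would accompany the cells into both responding conditions. However, it would be present in vehicle wells too, where IL6 stays low and flat. To explain the result, it would have to leave baseline quiet while creating most of the LPS response. Some priming is conceivable, but a fresh certified vial makes contamination unlikely, and microglial LPS sensing needs no such help. A routine test of the expanded stock is sufficient.

The other blind spot is that bulk qPCR cannot identify which cells made the transcript. Microglia might release TNF or IL-1β and induce IL6 in astrocytes, while the immortalized cells may also multiply during the week of co-culture. Either could affect the size of the signal, so matching tenfold changes from different baselines do not prove equal output per microglial cell. However, proliferation is shared with the vehicle co-cultures and could hardly produce a tenfold difference within 24 hours. A large astrocyte contribution is also unnecessary, since the microglia respond on their own.

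The simplest explanation is that the added microglia persist and respond to LPS, most likely through TLR4, supplying a response that plain spheroids largely lack. The data give no evidence of amplification by the spheroid, although they do not exclude it. The next step is to proceed with the model, confirming secreted IL-6 by ELISA and locating the IL6-expressing cells by in situ hybridisation alongside SV40 T-antigen staining, or by sorting labelled microglia before qPCR. Counting the microglia in the same samples would show how well they incorporated and allow the responses to be compared per cell.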